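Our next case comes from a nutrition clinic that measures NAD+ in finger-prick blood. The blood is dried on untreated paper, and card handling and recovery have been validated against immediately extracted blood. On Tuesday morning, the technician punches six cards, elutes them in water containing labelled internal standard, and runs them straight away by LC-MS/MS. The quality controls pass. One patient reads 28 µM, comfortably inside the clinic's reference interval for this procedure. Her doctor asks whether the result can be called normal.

Report it as normal, using the clinic's usual calibration and reference interval.

When would we hesitate over a number like this? We would hesitate if a water eluate from untreated paper had been stored before measurement. Over a couple of months, even at −20 °C, its NAD+ reading can double or more, probably because enzymes survive drying and make NAD+ from related metabolites. A deficient patient could then look healthy. That is why laboratories that store extracts should first bring them to 67% acetonitrile, or collect on guanidinium-coated cards.

Now look at what happened on Tuesday. The eluates went straight onto the instrument, so there was no storage period in which that rise could develop. NAD+ does decline on the card itself, but the clinic has validated that stage, and a loss would not make a low value look normal anyway.

So take the ratio of the NAD+ peak to the internal standard, read the concentration from the calibration curve, and compare it with the interval. The doctor gets her answer today, with no second finger prick.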